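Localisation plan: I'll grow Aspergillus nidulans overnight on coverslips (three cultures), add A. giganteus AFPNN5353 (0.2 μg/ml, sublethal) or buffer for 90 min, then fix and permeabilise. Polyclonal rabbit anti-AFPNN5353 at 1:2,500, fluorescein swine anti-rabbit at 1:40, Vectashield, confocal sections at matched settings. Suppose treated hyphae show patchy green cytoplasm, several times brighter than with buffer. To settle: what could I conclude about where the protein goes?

Let's follow the protein from the medium to the image. It is small and cationic, and we are adding roughly 35 nM. Over 90 minutes it can stay in solution, bind the wall or membrane, or enter the hypha. Washing removes the free portion, fixation holds much of the rest, and permeabilisation lets the antibodies reach it.

Could the green come from something else? Fungi autofluoresce, rabbit sera can recognise fungal components, and the secondary is fairly concentrated at 1:40. But our buffer hyphae receive the same fixation, antibodies and imaging, so they already measure those backgrounds. A brief sublethal treatment would have to multiply autofluorescence or a cross-reacting antigen several times over to explain the difference. That is much less likely than detection of the antigen we added.

Could we be seeing protein left on the surface? Hyphae are roughly 2–3 μm wide, and a good confocal section is under about 1 μm thick. Wall-bound protein would therefore outline the cell in a central section, which we can distinguish from patches within the cytoplasm.

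Could it have moved inside during processing? Cationic proteins can redistribute when membranes are opened, particularly with solvent fixation. However, this lysine-rich protein should crosslink readily with the usual aldehyde fixation before permeabilisation. Relocation would need a large surface pool to survive washing yet escape crosslinking, and we would expect it to favour diffuse or nuclear staining. It is the less likely explanation for this pattern, assuming we wash and fix that way.

So we can reasonably conclude that AFPNN5353 enters A. nidulans hyphae within 90 minutes at a sublethal dose and is unevenly distributed inside. The patches alone do not identify a compartment, distinguish cytosol from vesicle contents or establish the entry route, and the antibody may detect fragments as well as intact protein.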